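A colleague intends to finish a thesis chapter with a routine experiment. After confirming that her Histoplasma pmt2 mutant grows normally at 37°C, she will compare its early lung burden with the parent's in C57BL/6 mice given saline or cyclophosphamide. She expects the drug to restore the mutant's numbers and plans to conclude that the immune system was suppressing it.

Expect the rescue, but change the conclusion. This mutant barely grows on agar at 38°C, which healthy mice come near every night. Cyclophosphamide cools them by roughly 1°C, making relief from heat the likelier explanation, although immunosuppression could also be responsible. She should grow parent, mutant and complemented strains at both 37 and 38°C, and measure core temperature day and night in both mouse groups. Once she confirms a selective defect at 38°C, the chapter should describe the mutant as probably limited by body heat.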